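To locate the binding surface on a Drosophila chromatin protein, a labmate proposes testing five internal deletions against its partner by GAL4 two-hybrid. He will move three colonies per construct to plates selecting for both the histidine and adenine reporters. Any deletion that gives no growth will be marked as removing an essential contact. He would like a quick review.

Three colonies are too few to call a contact lost. A real interaction can activate these reporters in just one colony in ten, and three picks would miss it nearly three quarters of the time. It's only a suspicion that his pair acts that way, so I'd patch about 100 separate colonies of the intact pair and 100 of each empty-vector control. If a minority beats background by Fisher's exact test, my first stab would be counting responders among 50–100 colonies per deletion. He should start with the intact pair.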